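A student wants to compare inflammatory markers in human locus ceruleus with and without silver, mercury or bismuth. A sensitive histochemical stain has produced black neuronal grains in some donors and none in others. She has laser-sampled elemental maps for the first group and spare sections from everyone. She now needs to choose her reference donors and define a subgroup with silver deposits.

**1. Can the unstained donors serve as her reference group?**

They cannot until they are mapped. Autometallography responds to minute amounts of metal, but only in reactive inorganic deposits, while laser ablation ICP-MS registers every form. Half or more of these donors might contain metal, chiefly silver, which could blur a real difference in inflammation. That estimate is tentative, so she should calculate her own by dividing ablation-only cases by all stain-negative cases.

**2. How should she assign the groups?**

She should map an adjacent section from everyone, score it blind to staining, and keep all four result combinations. Only donors negative by both methods become references, labelled "metal undetected". A blank map alone is also insufficient, because stainable deposits can lie below its detection limit.

**3. Do grains plus a silver signal establish silver deposits?**

No, because the mapped silver may be unrelated to the grains. Under cyanide safety rules, she should strip silver from another section with potassium cyanide and restain. Loss of grains supports silver, while persistence suggests mercury or bismuth.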